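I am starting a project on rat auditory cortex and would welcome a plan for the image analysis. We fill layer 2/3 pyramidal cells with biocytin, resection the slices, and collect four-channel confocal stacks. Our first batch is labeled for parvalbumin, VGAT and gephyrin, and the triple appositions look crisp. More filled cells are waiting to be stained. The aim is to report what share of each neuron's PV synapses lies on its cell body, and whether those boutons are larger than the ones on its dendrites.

What stands out is that both answers depend on gephyrin being equally detectable in two compartments. In mouse neocortex, expect it to miss one somatic PV synapse in every three to five, against about one in ten on dendrites. Boutons without it also tend to have around half the volume. Your rule could therefore understate the somatic share while inflating somatic bouton size. The mouse evidence is slim and may not transfer to rat auditory cortex, so measure the losses in your own tissue.

1. For the waiting cells, use your four channels for biocytin, PV, VGAT and GABA-A receptor α1. Check that α1 gives reliable puncta by confocal, since its coverage is not established. Try γ2 if subunit expression varies among your cells.
2. Count a PV bouton when it contacts the fill, holds VGAT, and lies opposite a receptor punctum on that neuron's membrane in 3D. Allow up to 0.15 µm between edges initially. Contact by itself can include boutons that serve a neighbor.
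3. Derive size and brightness cutoffs from background, then repeat the analysis with looser and stricter values.
4. Offset the receptor channel to find how many matches arise by accident in each compartment.
5. Establish a reference set of somatic and dendritic PV synapses without using the receptor label, ideally by correlative electron microscopy. The fraction your rule recovers in each set is that compartment's detection rate.
6. Subtract accidental matches and divide by the corresponding rate, giving corrected counts S and D. The somatic share is S/(S + D), for the dendritic extent you imaged.
7. Tabulate all contacts beside receptor-confirmed contacts, by cell and compartment, and compare bouton volumes in both sets. Disagreement may reflect marker coverage.

Your first batch still supplies contact counts. Treat its gephyrin signal as descriptive, and never discard a bouton because that channel is blank.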